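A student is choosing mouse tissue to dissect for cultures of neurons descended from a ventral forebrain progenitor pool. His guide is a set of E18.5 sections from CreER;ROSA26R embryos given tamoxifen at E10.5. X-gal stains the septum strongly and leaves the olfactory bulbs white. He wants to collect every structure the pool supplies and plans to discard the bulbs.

Keep the bulbs on the dissection list until both recombination and reporter coverage have been checked.

**1. What should he investigate first, and why?**

He should ask whether the progenitors recombined before making bulb neurons. Staining needs that event plus continued lacZ expression, so white tissue can contain descendants. Recombination comes first because ROSA26R labels the bulb and most adult forebrain neurons with suitable drivers. He should confirm early Cre activity, remove any neomycin cassette from the driver because it can weaken labeling, and compare separate pulses at E8.5, E9.5 and E10.5. Each marks cells roughly 12 to 48 hours later, so one day's delay can matter greatly.

**2. If the bulbs stay white, what comes next?**

He should breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, then compare equivalent E18.5 sections after identical tamoxifen treatment. ROSA26R locates the progenitors, which Tau misses. Bulb neurons visible only with Tau point to a ROSA26R false negative.

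ROSA26R appears to overlook some neurons in Fgf8-CreER and Fgf17-CreER lineages, even before birth, for unknown reasons. That evidence is qualitative and labs' findings vary, so he must test his own line and cannot borrow a correction factor.

**3. How should he interpret what he finds?**

He should follow some Tau animals to about six weeks after birth and co-stain for subtype markers. Dividing double-positive cells by reporter-positive cells gives the lineage's composition. Dividing them by marker-positive cells gives its labeled share of a subtype, and the highest shares set a rough lower bound on recombination efficiency. Even sparse label could include most of a rare subtype. Surprising label calls for no-tamoxifen controls and Cre in situ hybridization.

With his present slides, he can conclude that the septum receives cells and that no bulb contribution was detected with this driver, pulse and reporter.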